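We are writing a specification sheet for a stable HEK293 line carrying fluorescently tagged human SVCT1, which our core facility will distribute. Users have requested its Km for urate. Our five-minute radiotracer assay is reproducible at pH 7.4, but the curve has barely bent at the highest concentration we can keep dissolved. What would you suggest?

Staying neutral to protect activity is customary, but it leaves saturation out of reach. Expect SVCT1's five-minute urate uptake to be about unchanged at pH 10, despite dianion formation and alkaline stress. Evidence is sparse, so first compare mock-subtracted uptake of 10 µM urate at both pH values, matching sodium and using 20 mM CAPS at pH 10. If uptake agrees and cells stay intact, extend the alkaline series to 1.5 mM and fit v = Vmax × S/(Km + S). Specify pH 10 on your sheet, and flag a Km near that ceiling as imprecise.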